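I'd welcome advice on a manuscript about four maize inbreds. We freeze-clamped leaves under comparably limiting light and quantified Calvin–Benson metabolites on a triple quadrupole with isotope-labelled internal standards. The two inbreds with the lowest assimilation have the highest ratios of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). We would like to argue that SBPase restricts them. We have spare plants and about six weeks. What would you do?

Spend that time measuring how much of each inbred's SBP turns over. In maize the active portion can be a small minority of the peak. The rest, whether sequestered SBP or something that mimics it, passes every check your standards provide and could explain your ranking.

Expose all four inbreds to humid air containing ambient ¹³CO₂ levels under growth conditions. Collect unlabelled controls, then freeze-clamp in full illumination at 10 seconds and 1, 5, 20, 40 and 60 minutes.

Correct the isotopologues for natural abundance and calculate enrichment, E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons out of n. Most intermediates should reach about three quarters or more.

If SBP settles far below S7P, obtain f ≈ 1 − m₀ for both, checking it against E divided by the enrichment of well-labelled intermediates. Present (SBP × f_SBP)/(S7P × f_S7P) beside the original ratio, using each inbred's own fractions. This estimate presumes one fully renewed pool and one unlabelled pool.

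A surviving difference suggests altered enzyme balance. Claiming flux control would require changing SBPase activity and measuring assimilation.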